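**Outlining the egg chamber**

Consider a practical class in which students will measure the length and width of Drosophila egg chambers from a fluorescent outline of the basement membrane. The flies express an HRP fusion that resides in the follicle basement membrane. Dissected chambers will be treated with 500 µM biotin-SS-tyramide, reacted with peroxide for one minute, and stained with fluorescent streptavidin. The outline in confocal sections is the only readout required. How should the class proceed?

The standard reaction suits this exercise. It causes trouble in follicle cells when HRP is attached to an apical or lateral protein, for the strongest label then appears in the basement membrane, micrometres from the bait. Such experiments call for less substrate or a shorter reaction. Here the fusion resides in the basement membrane, and that layer is what the students need to see. Standard conditions mark this bait's own compartment, so no concentration series is needed.

Begin by dissecting the ovaries and separating the egg chambers gently, since torn or stretched chambers give misleading dimensions. Set aside some that will receive no substrate, and prepare others from flies without the fusion.

Incubate the experimental and no-enzyme samples in 500 µM biotin-SS-tyramide for 30 minutes, keeping the no-substrate sample in buffer. Add hydrogen peroxide to 1 mM in all three, allow one minute, and quench. Wash, fix, and stain with fluorescent streptavidin. Keep disulfide-reducing agents such as DTT out of the buffers, as they cleave the linker and release the biotin.

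Mount the chambers with spacers so that the coverslip does not flatten them. Choose detector settings that leave the brightest outline unsaturated, and use the same settings for the controls. Both controls should be blank, and any background should be dealt with before measuring. Collect a stack through each chamber and select the central section, using chambers whose long axis lies in the image plane. Measure length from pole to pole and width at the broadest point perpendicular to that line. Compare chambers of the same developmental stage.

The stain identifies a compartment. It does not show that the labelled proteins lie within nanometres of the fusion, but a measurement of chamber shape makes no such claim. The class should use 500 µM for one minute as planned.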